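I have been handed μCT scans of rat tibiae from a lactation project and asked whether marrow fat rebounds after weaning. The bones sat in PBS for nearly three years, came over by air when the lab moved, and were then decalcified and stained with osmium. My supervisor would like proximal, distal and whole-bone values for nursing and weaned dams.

With that history, I need to know whether the marrow is still there. Mouse tibiae can rupture proximally and empty enough to hide a real effect, while distal fat looks normal. The evidence is thin and may not carry over to rats, so I'll check directly. Before contouring, I'll score coded cross-sections for split cortex with lost or escaping marrow. Then I'll compare ruptured and intact bones, region by region, within each group. Only intact bones will enter my proximal and total results. Undamaged distal regions can stay if their values agree.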